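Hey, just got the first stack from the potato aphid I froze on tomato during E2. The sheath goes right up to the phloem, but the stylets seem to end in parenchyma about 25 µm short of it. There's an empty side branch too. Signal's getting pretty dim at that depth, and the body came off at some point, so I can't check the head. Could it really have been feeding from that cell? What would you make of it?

Probably not. If the trace showed clear E2 right up to freezing, the aphid was in a sieve element, and the sheath is your better guide to where. The empty branch is probably just an earlier, abandoned path.

There are three explanations worth considering, likeliest first:

- The stylets were pulled back, especially if the nitrogen hit the aphid directly and knocked it loose. Once frozen, the body usually snaps off and leaves them in place. Next time, let the aphid hang beneath the leaf and pour onto the upper face, so the blade shields it. Cut the gold wire before moving the frozen leaf, and change solutions gently in one tube.
- The aphid started withdrawing before it froze. Pour in one go, keeping cold vapour away beforehand, and check whether E2 broke off just before the freezing artefact.
- The tips are in the phloem, but too dim to see. The fine maxillary tips are easily lost at depth.

I'd check the last one first, since it's quickest. Rescan the final 40 µm in roughly 0.5 µm steps with more laser power, averaging and a transmitted light channel. If the stylets fade along with the surrounding walls, clear the piece further or image from the other side. A distinct taper with empty sheath beyond means they moved back, while a blunt end suggests breakage.

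If it stays ambiguous, record it as "sheath reaches phloem, tip position uncertain". For the next few, photograph each aphid before processing so you can compare intact specimens with detached ones. Even with good technique, allow two or three freezes for each one with stylets in place.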